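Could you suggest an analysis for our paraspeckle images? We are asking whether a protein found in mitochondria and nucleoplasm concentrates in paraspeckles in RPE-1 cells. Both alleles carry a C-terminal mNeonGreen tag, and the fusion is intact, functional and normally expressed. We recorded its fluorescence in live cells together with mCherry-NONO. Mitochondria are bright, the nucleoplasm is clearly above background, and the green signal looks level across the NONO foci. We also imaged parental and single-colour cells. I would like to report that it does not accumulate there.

Your reading is reasonable, and an ordinary enrichment measurement is all it needs.

A negative at nuclear bodies becomes doubtful when it rests on immunostaining, because an antibody can label its target elsewhere and still miss it inside the bodies. In that case you would test the same antibody on bodies containing a fluorescent fusion, removing the mitochondrial targeting sequence if necessary. You are watching the endogenous protein through its own tag in living cells. No antibody has to penetrate anything or find an epitope, so you can proceed with the images you have.

1. Use the parental cells to estimate autofluorescence and the single-colour cells to check bleed-through. Confirm that the nuclear pixels are not saturated.
2. Outline the foci in the mCherry channel without looking at green, applying one thresholding rule throughout.
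3. Draw a nearby nucleoplasmic region for each focus in the same optical section. Avoid nucleoli, and avoid the nuclear edge, where light from bright mitochondria can spill in.
4. Calculate green enrichment as (mean focus intensity − background) / (mean nearby nucleoplasmic intensity − background). A value near 1 means that the focus is about as bright as its surroundings.
5. Average the foci within each cell, then summarise by independent experiment. Give a confidence interval so that readers can see how much enrichment the data could still allow.
6. Show both channels separately, with the green display scaled for the nucleus, and state that scaling in the legend.

If the ratios sit near 1, write that the endogenously tagged protein shows no detectable enrichment in NONO-marked paraspeckles under these conditions. Keep to that wording, since a level signal does not mean that the protein is excluded, and a small or briefly visiting pool could go unnoticed. There is no need to make a truncated construct or add any staining before reporting it.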